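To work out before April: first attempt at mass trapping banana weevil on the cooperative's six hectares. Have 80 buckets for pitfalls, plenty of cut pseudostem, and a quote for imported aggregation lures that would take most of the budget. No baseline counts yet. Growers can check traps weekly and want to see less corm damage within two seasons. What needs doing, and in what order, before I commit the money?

I'll hold off on the full order, because pheromone trapping has given mixed results on corm damage, and two seasons is optimistic.

First I need a baseline. I'll set about 25 split pseudostem traps per hectare, cut face down, count after three days and repeat weekly for a month. I'll also score tunnelling in 20 freshly harvested corms per hectare. Meanwhile, growers can start chopping residues, covering stumps with soil and planting only clean suckers.

If damage is low, that will do. Otherwise I'll check import permits and lure life, then price a pilot on three plots, with three matched plots on sanitation alone. Four soapy water pitfalls per hectare, rims flush with the soil and moved 20 m monthly, is the usual start. I'll expand only if corm damage falls relative to the comparison plots.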